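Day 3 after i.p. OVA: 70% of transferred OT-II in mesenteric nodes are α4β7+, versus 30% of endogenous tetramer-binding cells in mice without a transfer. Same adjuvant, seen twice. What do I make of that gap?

If you transferred around 50,000 cells or more, my best bet is that precursor number explains part of the gap. You might expect competition to lower α4β7, but large OT-II transfers raise the positive fraction at day 3, an effect that fades by day 5. That applies to i.p. OVA with poly(I:C) and needs checking with other adjuvants.

You may also be comparing different stages of the response. OT-II cells respond fairly synchronously. At day 3, the tiny endogenous population has barely expanded, so undivided cells and nonspecific tetramer binders can dilute the positive fraction considerably. Seeing it twice would fit either explanation.

Check the raw event counts first, then compare only CD44-high blasts in both populations. If the gap shrinks, the denominator explains much of it. A percentage based on a few dozen events deserves little weight.

One TCR also need not represent a polyclonal repertoire. Your design cannot separate this from transfer size because clone and precursor number differ together.

Next time, measure both in the same recipients using about 5,000 congenically marked OT-II cells, alongside your usual dose and a no-transfer group, on days 3 and 5. Use magnetic enrichment, the tetramer in two colors, a dump channel and an unimmunized control. Put both populations through identical staining.

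A day 3 OT-II percentage that rises with dose points to precursor frequency, so report your 70% as dose-dependent in that case. Convergence by day 5 alone fits either dose or timing. A persistent gap within the same mouse at low dose suggests a property of the clone, in which case base general claims on the endogenous cells.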